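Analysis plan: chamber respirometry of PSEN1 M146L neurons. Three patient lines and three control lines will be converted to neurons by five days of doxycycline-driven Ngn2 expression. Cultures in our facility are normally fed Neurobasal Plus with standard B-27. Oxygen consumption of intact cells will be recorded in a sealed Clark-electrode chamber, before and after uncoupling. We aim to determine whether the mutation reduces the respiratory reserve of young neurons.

The primary comparison will use neurons fed 2% B-27 minus antioxidants from day 5, in patient and control lines alike, with medium replaced every three days. The standard supplement supplies vitamin E, glutathione, catalase and superoxide dismutase, which probably buffer the mutant cells' stress. Because this happens during culture, an electrode can miss the deficit just as a plate analyzer can.

Recordings will be made on days 12 and 20. With Ngn2 alone, the loss may take until day 20 to emerge, compared with day 12 when miR-9/9* and miR-124 are co-induced. An early null result will therefore count as inconclusive.

After baseline, we will add oligomycin, titrated FCCP, and rotenone with antimycin A. The endpoint is spare capacity: (FCCP rate − final rate) / (last baseline rate − final rate). Nuclear counts and maturation markers will check for selective death or delayed differentiation.

Findings differ between laboratories, so a pilot with parallel complete B-27 cultures will test effect size and antioxidant dependence. Any deficit will be reported as vulnerability under reduced antioxidant support.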